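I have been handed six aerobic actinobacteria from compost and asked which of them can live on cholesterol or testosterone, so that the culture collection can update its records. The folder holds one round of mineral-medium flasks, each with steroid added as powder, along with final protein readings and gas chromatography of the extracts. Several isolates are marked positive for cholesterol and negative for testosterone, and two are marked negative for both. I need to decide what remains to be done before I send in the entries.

Ordinarily I would copy those scores across, but a single way of supplying steroid can make a capable strain look inactive. The carrier needed depends on both strain and steroid. Even an isolate that thrives on cholesterol powder may need help with the more soluble testosterone.

So I will run every negative pair three ways: without carrier, with methyl-β-cyclodextrin and with tyloxapol. I need both carriers because either can work where the other fails. I will start at 0.5–1 mM steroid with 0.5–1.5% cyclodextrin or 0.05–0.5% tyloxapol, after checking tolerance on a known substrate.

Each condition gets an inoculated steroid-free control and an uninoculated steroid control. Net growth is protein with steroid minus protein without it. From whole-culture extracts, the fraction removed is 1 − (steroid in culture ÷ steroid in uninoculated control).

Reproducible growth plus removal in any one condition earns a positive. I will repeat remaining negatives in all three with extra organic substrate, recording removal or metabolites separately from growth on steroid alone. Anything left is "not detected under the conditions tried."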